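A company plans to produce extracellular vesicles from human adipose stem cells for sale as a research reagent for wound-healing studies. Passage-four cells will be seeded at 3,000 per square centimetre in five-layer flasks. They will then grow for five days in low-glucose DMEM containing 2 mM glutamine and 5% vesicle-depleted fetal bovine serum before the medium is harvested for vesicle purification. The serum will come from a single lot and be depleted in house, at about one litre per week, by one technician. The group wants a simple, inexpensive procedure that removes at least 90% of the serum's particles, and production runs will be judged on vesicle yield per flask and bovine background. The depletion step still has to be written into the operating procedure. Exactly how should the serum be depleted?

The customary choice is an overnight spin at 100,000 g, so let's test that first. Neat serum is viscous, and many of its particles are lipoproteins that pellet poorly or float, so we couldn't count on 90% removal. Dilution helps vesicles sediment, but turns our weekly litre into several, which is a lot of rotor time for one technician. Polyethylene glycol is cheap, but would leave polymer in the medium and possibly the product.

A 100 kDa centrifugal filter should easily meet the particle target. But what would the cells make of the filtrate? As serum concentrates against a tight membrane, much of its albumin, attachment protein and carrier-bound growth factor stays behind. That might be tolerable for a brief collection from confluent cells, but ours start sparse and must multiply for five days in only 5% serum. Cleaner serum could therefore give us fewer vesicles per flask. Stress might raise release per cell, but we can't rely on that compensating, and it could change the product.

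So we want the most open membrane that still retains vesicles. A 500 kDa membrane, with pores of roughly 20 nm, should do that while passing much more protein. Crossflow and low pressure matter, because pushing harder compacts the fouling layer and effectively tightens the filter. A pump and reusable cartridge are a modest expense at our scale.

Let's specify tangential-flow filtration. We thaw the serum at 4°C, clarify it at 3,000 g for 20 minutes, and recirculate it cold through a rinsed 500 kDa modified polyethersulfone hollow-fibre cartridge of about 0.1 square metres, keeping transmembrane pressure below about 0.3 bar. We collect 900 mL of permeate per litre and discard the retentate, then sterilize the permeate at 0.22 µm and freeze aliquots at −20°C.

We can be fairly confident of exceeding 90% removal, but only moderately confident of preserving growth. Before fixing the procedure, we should count particles before and after depletion on a pilot batch, and run one five-day culture comparison against undepleted serum to check that cell numbers hold up.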